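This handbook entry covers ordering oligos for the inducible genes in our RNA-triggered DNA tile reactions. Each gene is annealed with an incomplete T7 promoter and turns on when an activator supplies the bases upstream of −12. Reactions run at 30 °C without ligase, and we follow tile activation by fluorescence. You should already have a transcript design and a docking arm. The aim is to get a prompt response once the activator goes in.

Designers usually preserve the template strand because polymerase reads it, but the resulting non-template nick roughly doubles response time.

1. Order the arm, promoter and transcribed region as one non-template oligo, because its continuity preserves speed.
2. Place the template oligo's 3′ end at −12, because a nick there gives nearly intact performance.
3. Complete that strand with at least equimolar activator, so every gene can fire.
4. Reverse the arrangement only when you want slower transcription.
5. Time both arrangements against an intact promoter, because few constructs support this rule.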